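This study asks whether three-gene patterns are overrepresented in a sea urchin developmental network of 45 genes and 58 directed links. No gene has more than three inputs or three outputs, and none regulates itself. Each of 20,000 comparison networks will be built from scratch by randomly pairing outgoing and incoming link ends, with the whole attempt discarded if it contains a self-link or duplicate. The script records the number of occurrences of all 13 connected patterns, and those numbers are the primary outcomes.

Every comparison network is built afresh, and invalid attempts are rejected whole. This gives independent, uniform draws from the networks with the observed degrees. Replicate chains and autocorrelation checks are needed when each network comes from switching edges in its predecessor, because the sampler can linger and give significance that changes between runs. Nothing carries over between draws here. We will therefore use a single batch, with an effective sample size of 20,000.

1. We will count each pattern in the observed and comparison networks using the same code. Raw count is the primary statistic, as specified.

2. We will also divide each count by that network's total of connected three-gene subgraphs. Because the total varies, this secondary measure may give a different verdict. Any excess will be described as a larger share of subgraphs.

3. For each pattern, we will find the number b of comparison networks that match or exceed the observation and calculate p = (b + 1)/20,001. Small counts are discrete and often skewed even under perfect sampling, so we will not derive probabilities from z-scores. The smallest attainable value is about 0.00005.

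4. We will control the familywise error rate at 0.05 with a Bonferroni threshold of 0.05/13, about 0.0038. The planned batch can resolve probabilities well below this.

5. We will correlate pattern counts across the comparison networks. Significant patterns that track each other closely will be discussed together, as they may reflect one structural feature.

6. We will report the statistic, pairing and rejection rules, seed, number of accepted networks, empirical p-values and fold enrichment, defined as the observed count divided by the comparison mean.

Patterns that pass the corrected threshold will be reported as overrepresented relative to degree-matched networks, with no further runs required.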